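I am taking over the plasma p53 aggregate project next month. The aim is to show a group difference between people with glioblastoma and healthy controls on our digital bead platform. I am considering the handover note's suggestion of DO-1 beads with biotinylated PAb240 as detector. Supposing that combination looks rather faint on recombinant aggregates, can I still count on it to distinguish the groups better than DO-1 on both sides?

Most people would start with DO-1 on both sides, since demanding two copies of an epitope sounds like a good way to select aggregates, and the recombinant signal can be stronger. In plasma, however, that pair can put controls almost level with patients. Perhaps it counts native p53 dimers and tetramers, or perhaps anti-mouse antibodies join the reagents together. I would see no warning of either with purified protein.

So my answer is yes. For p53 in glioblastoma and control plasma, detecting with PAb240, which binds a region that unfolding exposes, separates the groups much better. I should expect patient signals roughly six times smaller and resist treating that as failure.

Better group separation doesn't mean that every person will be classified correctly, because a control will occasionally read high. Nor can I claim that all the signal is aggregate, as unfolded monomers could also register.

I'll follow the handover note, using 20 µL plasma in 80 µL diluent, 0.3 µg/mL PAb240 and 150 pM streptavidin-β-galactosidase, and keep the recombinant aggregates simply as a reagent check.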